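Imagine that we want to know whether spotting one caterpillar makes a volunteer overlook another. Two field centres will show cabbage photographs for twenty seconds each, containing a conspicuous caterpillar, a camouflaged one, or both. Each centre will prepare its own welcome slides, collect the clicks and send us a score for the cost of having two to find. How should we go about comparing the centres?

Start by writing one sentence about how many caterpillars to expect, and have both centres use it. Choose it to match what volunteers would believe in the survey you care about.

To see why, look at the score. You multiply the hit rate for conspicuous caterpillars alone by that for camouflaged ones alone, then subtract the rate of finding both together. That number grows when people get worse at pairs, but it also grows when they get better at singles.

We know this matters for students hunting Ts among Ls under a deadline, with no feedback and no empty displays. Those told "1 or 2" persist longer when empty-handed than those told "0, 1, or 2". They find more singles and about as many pairs, so their apparent cost is larger. The wording is probably responsible.

With caterpillars, treat that as a risk, which you can check by randomly assigning the two sentences on identical photographs. For our comparison, publish the shared sentence, ask each centre for all three rates, and see which rate differs before saying that either centre overlooks more second caterpillars.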